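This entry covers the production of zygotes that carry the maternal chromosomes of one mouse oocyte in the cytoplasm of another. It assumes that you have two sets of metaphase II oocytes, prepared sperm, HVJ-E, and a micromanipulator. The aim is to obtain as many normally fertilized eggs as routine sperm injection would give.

1. **Inject the intact recipient first, avoiding its spindle.** Transfer can itself activate oocytes, so reconstructing and resting them beforehand may let meiosis restart without sperm.
2. **Proceed immediately to 2.5 µM cytochalasin B for 5–10 minutes.** Keep batches small, since the effect of delay is unknown.
3. Withdraw the recipient spindle with a 15 µm bore and the donor spindle with a 12 µm bore. The narrower pipette carries over fewer mitochondria.
4. Swing excess cytoplasm off the karyoplast in 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium (5:3:2), sparing its membrane. This lowers carryover further.
5. Promptly give half its surface 40–60 seconds in HVJ-E. Press it onto the recipient under the zona for 3–5 minutes, because fusion needs contact.
6. Rinse thoroughly before culture, as lingering cytochalasin can prevent polar body release.
7. Divide two-pronuclear zygotes with a second polar body by oocytes reconstructed, and compare with injection-only controls to reveal losses.

Findings differ between laboratories. Validate this order against its reverse in shared sessions, with about 80 age-matched oocytes in each arm.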